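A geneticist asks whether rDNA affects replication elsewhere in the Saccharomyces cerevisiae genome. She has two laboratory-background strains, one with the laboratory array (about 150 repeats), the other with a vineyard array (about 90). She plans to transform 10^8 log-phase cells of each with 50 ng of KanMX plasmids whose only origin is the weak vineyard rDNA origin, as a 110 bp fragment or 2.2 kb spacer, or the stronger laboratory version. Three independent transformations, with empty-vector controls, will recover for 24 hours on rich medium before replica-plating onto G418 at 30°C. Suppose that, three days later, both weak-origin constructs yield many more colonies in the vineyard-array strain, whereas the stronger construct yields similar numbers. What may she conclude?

The plasmids carry rDNA sequence, so they could in principle give G418-resistant colonies by integrating into the chromosomal array without replicating on their own. An empty vector lacks that homology and would not reveal this. However, uncut plasmids integrate very inefficiently, typically giving a few colonies per microgram at most, and she is using only 50 ng. Integration would also strongly favour the 2.2 kb spacer over the 110 bp fragment, yet both show the effect, and they do so in the strain with fewer target repeats. It is not a credible explanation for the many extra colonies.

The stronger origin gives similar numbers in both strains, which argues against a general difference in DNA uptake, survival or G418 resistance. The difference appears specifically when plasmid replication depends on a marginal origin, and the short fragment shows that the rest of the spacer is unnecessary.

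She may therefore conclude that the rDNA locus acts in trans on replication: a weak origin outside the array supports plasmid maintenance better in cells carrying the vineyard array. This fits competition for limiting initiation factors, with a shorter array of weaker origins leaving more available for other origins. The comparison concerns the array as a whole, since repeat number and sequence differ together. It supports her idea that rDNA influences replication elsewhere, and predicts that weak chromosomal origins should also benefit in the vineyard-array strain.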